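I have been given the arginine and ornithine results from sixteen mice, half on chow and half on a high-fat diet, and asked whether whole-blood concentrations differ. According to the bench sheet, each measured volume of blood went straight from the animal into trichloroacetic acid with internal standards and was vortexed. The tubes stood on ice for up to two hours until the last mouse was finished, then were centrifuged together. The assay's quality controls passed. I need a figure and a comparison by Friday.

Does the wait matter here? It would if these had been ordinary EDTA tubes. When untreated mouse blood spends about two hours on ice, its plasma can end up with arginine under 20 µM and ornithine over 150 µM, however clean the draw looked. That observation is preliminary, but it is why I would spin each tube at once and quick-freeze the plasma in a plasma experiment.

The likely explanation, though, requires active arginase. These samples were mixed into trichloroacetic acid as they were drawn, which precipitates the proteins and stops the enzyme, whether it came from cells or plasma. What stood in the ice bucket was already an acid extract. Spinning the tubes together was fine, and I have no reason to request new blood or a holding test.

I will analyze the concentrations as supplied. I will plot each mouse, look over the distributions, and compare the diets with Welch's t-test if they look suitable. The report will give each difference with its confidence interval, and the axes will be labeled as whole-blood concentrations.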